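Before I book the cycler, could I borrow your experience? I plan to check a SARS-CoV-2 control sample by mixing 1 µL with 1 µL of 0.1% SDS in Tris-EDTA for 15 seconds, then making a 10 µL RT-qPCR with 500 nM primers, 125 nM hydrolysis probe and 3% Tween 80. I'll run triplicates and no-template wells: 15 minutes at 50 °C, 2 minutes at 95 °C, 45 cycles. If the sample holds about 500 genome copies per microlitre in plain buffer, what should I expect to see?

I'll start with what reaches the well. Assuming the whole 2 µL mixture goes into each 10 µL reaction, that is about 500 genome copies and 0.01% SDS. Triplicates will therefore need three such mixtures, or one scaled up.

My main question is the SDS, because 0.01% on its own can seriously inhibit Taq polymerase, and reverse transcriptase is vulnerable too. Here, though, it meets 3% Tween 80. That is roughly 0.35 mM SDS against 23 mM Tween, or about 65 Tween molecules for each SDS molecule. The Tween is far above its critical micelle concentration and should take up most of the SDS into mixed micelles, leaving little free to attack the enzymes. For the reaction to fail, that sequestration would have to be very inefficient, which I think is unlikely at such an excess. I would simply have the Tween in the master mix before adding the treated sample.

I also wonder whether 15 seconds in 0.05% SDS releases all the RNA, if the control consists of particles. Detergent acts quickly on an envelope, and plain buffer offers little protein to soak it up or nuclease to degrade the RNA. Even if only half became available, I would lose just one cycle, whereas erratic detection would take roughly a hundredfold loss. If the control is naked RNA, release doesn't matter at all.

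I would expect all three sample wells to give clear sigmoidal curves at a Ct of roughly 29 to 32, probably within about half a cycle of each other, with flat no-template wells. That estimate assumes a single copy would cross threshold around cycle 38 to 40, with 500 copies arriving about nine cycles earlier, so the exact value will depend on your assay and threshold. I'd book the cycler and run it as planned.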